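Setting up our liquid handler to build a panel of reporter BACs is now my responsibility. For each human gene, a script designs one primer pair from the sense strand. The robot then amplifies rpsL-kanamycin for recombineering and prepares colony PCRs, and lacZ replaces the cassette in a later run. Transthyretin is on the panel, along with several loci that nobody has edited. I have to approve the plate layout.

One design per gene risks empty results however many colonies the robot screens. The cassette's heading can govern whether an intermediate BAC survives intact, despite its independent promoter and later removal. I will set transthyretin to antisense insertion, which works there while sense insertion does not. Support goes no further than that locus, so every new target gets wells for both, made by switching the cassette-annealing ends between primers. For each, I will advance a version whose junctions, digest and streptomycin sensitivity hold after retransformation and regrowth. LacZ always goes in the sense direction.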